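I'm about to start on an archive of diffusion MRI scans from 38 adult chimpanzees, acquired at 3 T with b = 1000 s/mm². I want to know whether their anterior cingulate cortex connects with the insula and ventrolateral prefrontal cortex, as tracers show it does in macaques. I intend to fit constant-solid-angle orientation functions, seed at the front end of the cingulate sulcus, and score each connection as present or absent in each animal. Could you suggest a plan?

A diffusion scan gives each voxel an amplitude for every direction, and streamlines favor the large amplitudes, so a real pathway can vanish where it crosses a dominant orientation. In humans tracked with your model, anterior–posterior orientations in deep frontal white matter often stop cingulate streamlines from heading laterally. That is a reason to check your chimpanzees before scoring anything as absent.

First, track with your usual anatomical constraints from a seed 5 mm in diameter, on the white matter surface at the sulcus tip. If both routes appear reliably, keep that result. If they don't, try reweighting first:

1. In the coronal slice through the tip, draw a horizontal line from the top of the orbitofrontal cortex to the cingulate surface. Raise a square on it, extend that equally forward and backward into a cube, and keep the white matter.
2. Align the animals so that voxels and orientations correspond. Order-6 functions sampled on 362 shared directions are workable.
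3. Calculate the standard deviation (SD) of the amplitude F across animals for every voxel v and direction d, and put a floor under values near zero.
4. Inside the cube, in each animal's native space, compute F′(v,d) = F(v,d) / SD(v,d). Rescale each voxel to its original total amplitude.
5. Repeat the tracking with identical settings, using probabilistic runs for densities and deterministic runs to see the trajectories.

This correction is untested in scans like yours, so compare it with simply flattening the functions in the same cube. Count streamlines reaching the insula, the ventrolateral prefrontal cortex and a lateral area that macaque tracers show is weakly connected. Use the reweighting if it favors the first two more selectively. If flattening does equally well, move to a sharper orientation model.

If you do reweight, present the scores from before and after, and base your anatomical argument on the macaque tracing.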